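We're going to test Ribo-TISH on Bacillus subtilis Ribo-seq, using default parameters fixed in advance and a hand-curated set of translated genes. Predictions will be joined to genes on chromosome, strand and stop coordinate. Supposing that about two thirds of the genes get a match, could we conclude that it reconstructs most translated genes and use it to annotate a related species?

Overfitting to the benchmark is the standard objection, but you aren't tuning any parameters.

The gap is that your claim is about entire spans, while your evidence is about one boundary. Many spans of different lengths can have a boundary in common, so agreement there cannot tell you which was found.

With bacterial footprints, Ribo-TISH usually finds a short stretch inside the gene. If that stretch is in frame, your join accepts it. Two thirds could match with only a few percent nearly complete, and your new annotation would be full of truncated proteins.

You could conclude only that something was called at those stops. To claim recovery, demand 70% reciprocal overlap between coding regions:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed | wc -l`

Divide by the number of curated genes, and report the results at `-f 0.01` and `-f 0.9` alongside. If the loose value is far higher, inspect the genes responsible for nested fragments. Say "most genes" only if the 70% value supports it.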